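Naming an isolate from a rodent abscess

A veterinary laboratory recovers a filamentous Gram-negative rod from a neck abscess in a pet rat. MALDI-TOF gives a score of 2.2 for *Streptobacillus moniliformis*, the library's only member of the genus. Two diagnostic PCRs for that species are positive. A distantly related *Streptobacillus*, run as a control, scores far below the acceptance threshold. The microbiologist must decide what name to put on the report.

The usual practice accepts these results as proof of species, but an unlisted sister species can pass all three tests through shared peaks and primer sites. Rejecting a distant control does not exclude it.

Report "*Streptobacillus* sp." To name the species, sequence nearly complete 16S and require placement within that species' cluster in a *groEL*, *recA* and *gyrB* tree. Resolve doubts by average nucleotide identity to the type strain, using the 95–96% boundary.

Evidence for this error is thin and laboratories' findings differ, so test your library with a confirmed close relative.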